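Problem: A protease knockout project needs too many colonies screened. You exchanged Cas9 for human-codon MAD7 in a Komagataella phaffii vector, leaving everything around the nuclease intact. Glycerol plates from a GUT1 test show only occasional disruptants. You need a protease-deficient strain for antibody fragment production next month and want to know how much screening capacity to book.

Change the nuclear localization signal before booking anything: if the vector retains a C-terminal SV40 signal, replace it with one from the host's Set7 protein. Although adequate for Cas9, SV40 can leave MAD7 over ten times less effective. Recoding for the yeast is an unreliable fix that can eliminate editing and reduce colony numbers. Signal and coding sequence interact, and support for Set7 is limited, so compare both signals on several human-codon genes with one guide, recording disruption and transformant yield. Then size your screen from the winner's frequency at the protease locus.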